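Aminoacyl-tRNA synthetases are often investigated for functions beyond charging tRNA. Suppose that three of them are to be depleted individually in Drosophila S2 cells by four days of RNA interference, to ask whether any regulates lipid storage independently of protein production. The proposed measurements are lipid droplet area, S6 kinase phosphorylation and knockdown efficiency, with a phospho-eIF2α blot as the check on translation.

An indirect marker cannot establish that translation is intact. In human U2OS cells, depleting glutaminyl-tRNA synthetase for three days can remove about 70% of protein synthesis with no rise in eIF2α phosphorylation and no loss of the short-lived protein REDD1. Knockdown efficiency is no better a guide, since comparable depletion of the leucyl enzyme spares synthesis. Fly cells may or may not share this behavior, so each knockdown needs its own measurement.

1. Prepare parallel cultures for the day on which droplets will be scored. Include every knockdown, a non-targeting RNA control, and a background culture that receives 100 µM cycloheximide 30 minutes before the label.

2. Add [³⁵S]methionine/cysteine for two hours, keeping nutrients and serum plentiful. Precipitate the protein with acid and count its radioactivity.

3. Express all counts per cell or per unit of protein. Subtract the background from each, then divide the knockdown value by the non-targeting value.

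4. Where synthesis is reduced, ask whether a general block of similar strength and length produces the same droplets. A serviceable approach is to titrate cycloheximide across all four days, changing drug and medium daily, and to repeat the comparison with lactimidomycin. For orientation, three days at 10 µM reduces protein accumulation by roughly 85% in the human cells. Accumulation only approximates synthesis rate, and the dose for S2 cells must be found by titration.

5. Report total as well as phosphorylated S6 kinase. In the human cells, extended cycloheximide treatment reduces the total and increases the fraction phosphorylated, whereas loss of the glutaminyl enzyme reduces phosphorylation without changing the total. Even a large synthesis defect therefore need not account for a phenotype.

For this experiment, label all three knockdowns on day four, and take only those with reduced synthesis into the inhibitor comparison before interpreting their lipid stores.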